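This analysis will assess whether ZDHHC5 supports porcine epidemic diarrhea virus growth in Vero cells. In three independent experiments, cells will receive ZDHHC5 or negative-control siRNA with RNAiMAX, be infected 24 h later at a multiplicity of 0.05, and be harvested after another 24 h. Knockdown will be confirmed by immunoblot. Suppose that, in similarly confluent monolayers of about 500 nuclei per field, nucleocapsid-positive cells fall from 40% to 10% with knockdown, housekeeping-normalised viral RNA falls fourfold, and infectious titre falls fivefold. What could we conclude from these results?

Reduced virus yield could reflect siRNA toxicity, since fewer or sicker cells make less virus. Cell loss alone would need to remove roughly 80% of the monolayer to explain a fivefold titre drop, yet both conditions have about 500 nuclei per field. The infected fraction and normalised RNA also account for cell number. Subtler sickness is not strictly excluded, but impairment severe enough to cut infection fourfold would probably affect confluence over 48 hours, making general toxicity unlikely.

An off-target effect is also possible, because the immunoblot confirms depletion without proving that depletion causes the phenotype. Nothing here points to one, although a second siRNA or resistant rescue construct would secure the attribution.

The three readouts agree: positive cells fall from about 200 to 50 per field, with proportionate falls in RNA and titre. With knockdown confirmed, the reasonable conclusion is that ZDHHC5 supports efficient growth of this virus in Vero cells. Because a multiplicity of 0.05 over 24 hours allows multiple rounds of infection, the results do not identify the affected step or establish a role for spike palmitoylation.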